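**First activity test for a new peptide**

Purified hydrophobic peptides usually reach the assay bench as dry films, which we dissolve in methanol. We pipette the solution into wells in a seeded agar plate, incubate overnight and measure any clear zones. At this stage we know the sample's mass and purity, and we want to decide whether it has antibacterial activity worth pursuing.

1. Load 0.05, 0.5, 5, 50 and 100 µg in equal volumes. One heavy dose can miss activity, because zones may peak and then vanish tenfold higher.
2. Add twofold steps around the best dose, extending outward, to locate both ends of the active range.
3. Retest high-dose blanks beside an active dilution of that stock, to exclude degradation or an insensitive lawn.
4. Report the lowest active, best and highest active doses, since a fitted plateau would conceal any decline.
5. Repeat for each peptide and organism, because evidence for this effect is thin.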